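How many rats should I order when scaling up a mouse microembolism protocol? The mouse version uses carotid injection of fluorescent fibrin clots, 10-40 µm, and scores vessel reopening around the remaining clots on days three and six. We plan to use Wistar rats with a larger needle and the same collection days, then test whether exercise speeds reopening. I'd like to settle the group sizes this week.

Settle the collection times first. Some clots reportedly last a week in mice, but in Wistars they can be undetectable within a day of successful injection, leaving neither group anything to score. Co-inject a few rats with clots and a little differently coloured polystyrene bead suspension to verify delivery, then examine them at 1 and 24 hours. Extend the schedule only if clots persist. Otherwise, sample fibrin within about an hour and use beads to follow extravasation over days. Size your groups for that endpoint, allowing for roughly one failed injection in five.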